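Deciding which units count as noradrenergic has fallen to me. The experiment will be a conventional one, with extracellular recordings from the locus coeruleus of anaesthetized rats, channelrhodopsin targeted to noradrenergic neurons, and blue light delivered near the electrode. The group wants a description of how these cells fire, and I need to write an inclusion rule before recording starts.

A light-evoked spike appears when current through the opsin has charged the membrane to threshold. Large currents manage this in milliseconds, and small ones take longer. That is probably why some units in anaesthetized rat locus coeruleus need 0.1–1 s of illumination. If I demand an immediate spike after a brief flash, I will reject slow cells that carry the opsin.

My rule should therefore start with long pulses. I'll look for spontaneously active units with large spikes at least 1 ms wide, apply 1 s pulses at 445 nm and 20 mW, and retain those that speed up. Afterwards I'll assess locking at 5–100 ms. I also need dopamine β-hydroxylase staining to show that expression is specific.

Faster firing alone doesn't prove direct activation, and other labs' results are mixed, so I'll compare labelled and unlabelled cells in our slices. Should both be excited, slow units get their own table. I expect just the labelled ones to be, in which case slow units enter the main dataset as provisionally tagged, with their required durations attached.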